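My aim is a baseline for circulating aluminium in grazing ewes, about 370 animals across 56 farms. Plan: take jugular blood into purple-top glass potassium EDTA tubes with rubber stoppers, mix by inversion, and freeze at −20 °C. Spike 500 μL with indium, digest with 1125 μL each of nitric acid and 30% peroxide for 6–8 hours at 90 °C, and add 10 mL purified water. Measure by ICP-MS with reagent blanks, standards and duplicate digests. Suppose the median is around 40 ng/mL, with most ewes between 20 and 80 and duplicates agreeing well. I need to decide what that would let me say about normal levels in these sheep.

I first want to compare the aluminium in the blood with the aluminium it touches. Little is absorbed from the gut and the kidneys clear it, so I would expect roughly a few ng/mL in healthy mammals, although soil ingestion might raise that somewhat in sheep.

At 40 ng/mL, a 5 mL sample contains just 200 ng. Tube glass typically contains aluminium at around the percent level, so roughly 20 µg of glass holds that much. Rubber stoppers often contain aluminium silicate filler, and EDTA can both carry aluminium and extract it from surfaces during mixing and storage. Contributions of tens of ng/mL are quite plausible, enough to supply most of the result and its spread.

Would the controls notice? Reagent blanks never enter the collection tube, and duplicate digests share its contamination, so both could look excellent. The roughly 25-fold dilution leaves about 1.6 ng/mL at the instrument, making digestion background important too, but the blanks do cover that.

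I could not call 40 ng/mL normal, or 20–80 a reference range. These would be upper bounds, probably dominated by the tubes. Before sampling 370 ewes, I would switch to plastic trace-element tubes verified for aluminium and compare both types in paired draws from a dozen animals. I would also take field blanks through the needle, tube, storage and digestion, including dilute EDTA to test leaching. Subtracting an average blank afterwards would not rescue the baseline, because contamination varies between tubes and may exceed the true concentration.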